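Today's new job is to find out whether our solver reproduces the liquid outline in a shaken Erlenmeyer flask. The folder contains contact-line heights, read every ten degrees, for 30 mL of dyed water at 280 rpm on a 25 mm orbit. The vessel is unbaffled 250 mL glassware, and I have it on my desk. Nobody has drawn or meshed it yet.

What needs most care here? I could draw a quarter torus and put a cone on top, but that creates a kink the glass doesn't have. A volume estimate would tell me to ignore a wall offset below a millimetre. Moving liquid has to cross that kink, though, which is probably why the crest and tail can come out as much as 15 mm low.

So I will measure the maximum inner radius R, corner radius r and cone angle α from vertical. My arc will turn through 90° + α and meet the cone at height r(1 + sin α) and radius R − r(1 − cos α).

After running a volume-of-fluid simulation, I will trace liquid fraction 0.5 around the wall and judge the leading edge, crest and tail individually. The pool can sit in the right place and still have the wrong shape. A crest up to 3 mm low is acceptable, but a low tail with a shoulder at junction height sends me back to the drawing. Contact angle, surface tension and the unresolved water film are unlikely culprits.

The kink's effect is poorly mapped across operating conditions. If I need its size here, I must run both shapes.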